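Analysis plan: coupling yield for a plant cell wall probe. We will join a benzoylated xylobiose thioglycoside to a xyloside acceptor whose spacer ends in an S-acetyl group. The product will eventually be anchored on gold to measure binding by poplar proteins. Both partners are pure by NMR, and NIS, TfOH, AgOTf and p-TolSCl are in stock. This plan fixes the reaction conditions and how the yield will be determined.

Activate the donor alone, and introduce the xyloside only after the promoter is spent. In a premixed flask, either NIS/TfOH or p-TolSCl/AgOTf may give almost no product, probably because these reagents also attack the spacer's thioester.

All equivalents refer to donor. We will dry the donor over 4 Å sieves in dichloromethane (0.1 M) for 30 minutes and cool it to −78 °C. AgOTf (3 equivalents) in 1:1 ether/dichloromethane will go in next, followed five minutes later by exactly 1.0 equivalent of p-TolSCl. Once TLC shows no donor, we will add the acceptor (0.9 equivalent) slowly and warm to −20 °C over an hour. When it is consumed, we will quench with diisopropylethylamine and filter.

Yield will be moles of isolated product divided by moles of acceptor. Only material with the correct mass and S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon) will count. Evidence for this precaution covers few substrates, so we will assume 50% until a small pilot supplies our own figure.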